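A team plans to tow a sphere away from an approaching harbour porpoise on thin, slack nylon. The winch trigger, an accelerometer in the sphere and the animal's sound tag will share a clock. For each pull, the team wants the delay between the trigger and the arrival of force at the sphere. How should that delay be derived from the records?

Most people would subtract the trigger time from accelerometer onset. Following a pull through its stages shows whether that is sound.

Let the trigger occur at T. The winch starts and gathers line, and force first reaches the sphere after a delay D. That force accelerates the sphere, so, within the sensor's resolution, onset occurs at A = T + D.

The sphere must then gain speed before it outruns the porpoise. The echo range therefore reverses later, at R = A + G, where G is the intervening gap. If the animal slows its clicks at C, its latency is C − R from reversal, but (C − R) + G from onset.

This gap causes trouble when the aim is a reaction time, because onset can precede the animal's first cue and reversal can follow it. Here, however, the team wants to know when force arrived. Rearranging the first equation gives D = A − T, which contains neither G nor anything the porpoise perceives. Subtract the trigger time from accelerometer onset for each pull, and report those delays.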